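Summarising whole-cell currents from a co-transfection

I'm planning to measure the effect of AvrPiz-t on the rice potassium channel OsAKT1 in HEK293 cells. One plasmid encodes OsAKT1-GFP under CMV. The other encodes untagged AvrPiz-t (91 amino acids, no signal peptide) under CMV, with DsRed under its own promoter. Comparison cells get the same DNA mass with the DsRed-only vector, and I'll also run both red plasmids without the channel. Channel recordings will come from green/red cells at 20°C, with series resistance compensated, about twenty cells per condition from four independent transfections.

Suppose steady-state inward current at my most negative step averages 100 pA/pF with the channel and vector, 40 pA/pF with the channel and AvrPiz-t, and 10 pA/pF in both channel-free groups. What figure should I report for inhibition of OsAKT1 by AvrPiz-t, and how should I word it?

Let's follow one cell from transfection to the pipette. It takes up both plasmids and spends a day or two making channel, DsRed and, in one group, AvrPiz-t. With no signal peptide, the effector stays inside, where it can reach the channel's cytoplasmic face.

Could making one more foreign protein drain the cell enough to lower the current? Some competition is possible, since the empty vector matches DNA mass but not translation. However, our comparison cell already makes a large channel fusion and DsRed, and we are adding only 91 residues. That extra load would have to remove about two thirds of the functional channel in cells still visibly green and red, which is unlikely. The unchanged background also gives no hint of leaky, sick cells. Comparable GFP brightness between groups would be a useful supporting observation.

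Now we move the cell into a 20°C bath, break in, and let the pipette solution replace its cytosol over several minutes. A small protein can diffuse out, so might we lose the inhibition while measuring it? That would require both quick release from its target and a long wait, and it would tend to shrink the effect. Recording at a consistent, early time after break-in keeps this minor and treats channel rundown alike in both groups.

At our most negative step, the cell also passes 10 pA/pF that has nothing to do with OsAKT1, so we subtract it. That leaves 90 versus 30 pA/pF, and we report 1 − 30/90, or about 67% inhibition, rather than the uncorrected 60%. We can write: "Co-expression of AvrPiz-t reduced background-subtracted steady-state OsAKT1 current density by about 67% at [voltage] in HEK293 cells, from 90 to 30 pA/pF, relative to vector controls." That wording rightly leaves open whether gating or channel number at the surface changed.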